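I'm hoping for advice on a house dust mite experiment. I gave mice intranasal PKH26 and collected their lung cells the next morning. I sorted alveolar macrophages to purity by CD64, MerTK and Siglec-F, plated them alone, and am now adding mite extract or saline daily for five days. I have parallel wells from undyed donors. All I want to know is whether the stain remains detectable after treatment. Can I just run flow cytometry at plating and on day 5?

Those two readings will answer your question. In an allergen-challenged lung, dendritic cells can temporarily acquire PKH26 and be mistaken for resident macrophages, which calls for sampling during the challenges. Your wells contain only sorted macrophages, so there are no dendritic cells to confuse with them.

Go ahead with the starting and final measurements. Gate live single cells and set the positive threshold using undyed wells given the same treatment. Report the percentage positive and median fluorescence for each donor, comparing extract with saline. Clear separation from undyed cells means the stain remains usable.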